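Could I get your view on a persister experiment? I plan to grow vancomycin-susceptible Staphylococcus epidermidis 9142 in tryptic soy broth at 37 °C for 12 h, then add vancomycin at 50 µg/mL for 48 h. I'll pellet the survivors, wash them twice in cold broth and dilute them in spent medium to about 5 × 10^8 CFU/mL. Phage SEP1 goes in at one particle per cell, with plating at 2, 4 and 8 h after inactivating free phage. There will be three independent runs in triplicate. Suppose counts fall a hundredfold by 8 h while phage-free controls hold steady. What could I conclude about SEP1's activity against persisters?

I'll start with what vancomycin does besides killing. It could select resistant cells, but 50 µg/mL is roughly twenty or more times a typical susceptible MIC, and staphylococci do not readily reach that resistance in one step. More relevantly, a dense 12 h culture is near stationary phase, when vancomycin kills poorly, so the survivors probably include much of the tolerant bulk population.

Next I wonder whether handling wakes them. The washes remove drug and supply nutrients, but brief, cold exposure allows little metabolism, and spent medium offers little afterwards. The phage stock could add some food, though little if its volume is small. Steady controls argue against substantial regrowth, without proving that every cell stays dormant.

Then there is killing on the plate. The inactivator removes free phage but spares phage inside cells, so an infected cell might die only when fresh agar revives it. At one infectious particle per cell, however, the initial dose reaches at most about 63% of cells, giving roughly a threefold fall. A hundredfold fall points to phage multiplication and further infection in the tube. Toxicity from the inactivator, cold or centrifugation would also appear in identically handled controls.

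I would conclude that SEP1 kills about 99% of these vancomycin-surviving, non-growing cells within 8 h, probably replicating as it does so. That supports activity against persisters as your protocol defines them. I would describe them as vancomycin-tolerant stationary-phase cells, without claiming eradication or killing of the most deeply dormant minority.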